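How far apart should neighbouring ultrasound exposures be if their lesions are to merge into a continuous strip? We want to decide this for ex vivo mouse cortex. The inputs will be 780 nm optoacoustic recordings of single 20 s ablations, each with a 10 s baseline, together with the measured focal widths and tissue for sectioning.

The natural first move is to take the width of the most enhanced region as the spacing. To see why that can fail, write amplitude as S ∝ ΓμF, with thermoelastic efficiency Γ, absorption μ and local light fluence F.

Warming raises Γ. If the other factors stay fixed, steady heating with heat loss gives a relative change of approximately A(1 − exp(−t/τ)). The ablated core departs from this curve, falling before switch-off, while its surroundings tend to plateau and may gain more. Whatever the cause, departure from the curve is the thing to measure.

Heating follows the focus, so average changes from the baseline median in matching ellipsoidal shells, omitting voxels that fall from the start. Cooling also lowers S, so fit only the exposure. Flag shells that rise above noise but fit poorly, starting at R² < 0.95.

If the outermost has lateral radius r, estimated lesions touch at spacing 2r. This radius is coarse and often a shell too small, which favours overlap. Laboratories' findings differ, so calibrate against sections. Start from 2r if downturns track damage, and otherwise use the sectioned width.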